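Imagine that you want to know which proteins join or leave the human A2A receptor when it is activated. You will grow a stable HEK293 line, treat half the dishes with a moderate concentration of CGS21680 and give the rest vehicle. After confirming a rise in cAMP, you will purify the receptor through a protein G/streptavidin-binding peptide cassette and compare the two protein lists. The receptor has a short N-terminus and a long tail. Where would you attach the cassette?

Most of you will pick the tail, because it looks roomy. But think about what happens in your treated dishes. In stable HEK293 lines, A2A carrying this cassette at the C-terminus takes some 20 to 30 times more agonist to reach half its maximal cAMP response than A2A carrying it at the N-terminus. Your moderate dose could produce very little signalling, and your comparison depends on that signalling.

Would you notice during validation? Antagonist still binds tightly, and saturating agonist still gives a comparable maximum, so neither test would warn you. Poorer coupling to Gs is the likely explanation, though these lines also have less receptor, which may play a part.

With a different receptor or tag, you would look for such a shift by running whole agonist curves beside untagged receptor at similar surface expression. Here you can choose now. Put two protein G domains, a TEV site and the streptavidin-binding peptide in front of full-length A2A, and grow plenty of dishes for each condition to allow for low recovery.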